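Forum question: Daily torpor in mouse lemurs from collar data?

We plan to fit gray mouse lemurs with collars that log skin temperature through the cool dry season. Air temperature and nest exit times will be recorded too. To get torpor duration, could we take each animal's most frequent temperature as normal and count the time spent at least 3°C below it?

Best answer: Plot each trace first, with air temperature and exits. Some wild female little brown bats at a cool site stay cold for days, lowering their own cutoffs so that cold stretches score as normal. Should lemurs do likewise, you would undercount torpor. Mark the mode, pre-exit reading and 80th percentile, which also sinks in mostly cold records. Use only a baseline lying among warm readings. If none qualifies, check collar contact, then try any warm spells, flagging animals without them. Report daily minimum skin temperature alongside the durations.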